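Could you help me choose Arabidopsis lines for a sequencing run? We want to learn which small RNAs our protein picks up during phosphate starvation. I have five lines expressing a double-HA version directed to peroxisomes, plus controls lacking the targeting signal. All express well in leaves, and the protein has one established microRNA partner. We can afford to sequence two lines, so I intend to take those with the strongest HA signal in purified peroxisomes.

Ranking by that band could make you discard lines that work, or even abandon all five. HA fusions that are plentiful in leaf extract can be almost undetectable in peroxisomes despite efficient RNA delivery, and a protein-specific antibody need not restore the signal. This rests on few examples, so let your established microRNA decide for each line.

1. Prepare peroxisomes from candidates and controls side by side, using about 20 grams of unfrozen, freshly cut leaves each. Save RNA and protein.
2. Verify that the microRNA is present in every total extract and that a peroxisomal marker is recovered similarly.
3. Select lines whose peroxisomes reproducibly contain the microRNA while control peroxisomes do not.
4. Document the fusion on a separate, more heavily loaded blot than the marker. Find the load by titration and state it. A faint result does not disqualify a line.

Sequence the selected lines together with their untargeted controls under each growth condition. Before assigning new RNAs to your protein, check by immunoblot or mass spectrometry that other RNA-binding proteins did not bring them in.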